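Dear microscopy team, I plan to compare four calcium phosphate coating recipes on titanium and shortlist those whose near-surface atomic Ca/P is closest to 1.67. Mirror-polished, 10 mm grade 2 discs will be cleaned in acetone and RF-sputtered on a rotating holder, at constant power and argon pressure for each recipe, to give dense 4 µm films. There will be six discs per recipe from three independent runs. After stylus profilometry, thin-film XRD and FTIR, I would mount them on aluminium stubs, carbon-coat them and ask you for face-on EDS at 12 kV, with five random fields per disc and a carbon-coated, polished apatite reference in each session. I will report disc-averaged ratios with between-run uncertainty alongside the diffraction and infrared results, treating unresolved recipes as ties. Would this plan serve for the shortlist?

Your ratio will come from calcium and phosphorus X-rays generated beneath the surface, so the first question is whether that volume stays inside the coating. At 12 kV in dense calcium phosphate, a rough estimate of the electron range is 1 to 2 µm, comfortably within your 4 µm films. The titanium should therefore have little influence on the matrix correction, and profilometry will reveal any unexpectedly thin coating. The result describes roughly the outer micrometre, which is a reasonable meaning of near-surface here.

The voltage is also about three times the calcium K excitation threshold, so both elements will be excited adequately. Phosphorus at 2.01 keV and calcium at 3.69 keV are well separated from titanium and aluminium lines, and carbon coating avoids the interference that gold or platinum would cause near phosphorus. The calcium escape peak does fall close to phosphorus, but it is small, routinely corrected and present in your reference too.

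Roughness and porosity could distort the ratio by changing absorption of the softer phosphorus X-rays, but dense films on mirror-polished discs are a good geometric match to polished apatite. Carbon limits charging, scanning fields spreads the beam dose, and the reference in each session should expose bias or drift.

A ratio near 1.67 could also come from amorphous material or a mixture of calcium-rich and calcium-poor phases, with no hydroxyapatite present. That would undermine a phase identification, but you are shortlisting by composition and reporting diffraction and infrared results alongside it. Finally, recipes within roughly a few percent of one another may be indistinguishable, which your between-run uncertainty and treatment of ties already accommodate.

I would go ahead as planned. The risk that the substrate, spectral overlap or surface geometry will produce a misleading ranking looks low for these specimens, and I am quite confident that the measurements will support the shortlist you describe.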